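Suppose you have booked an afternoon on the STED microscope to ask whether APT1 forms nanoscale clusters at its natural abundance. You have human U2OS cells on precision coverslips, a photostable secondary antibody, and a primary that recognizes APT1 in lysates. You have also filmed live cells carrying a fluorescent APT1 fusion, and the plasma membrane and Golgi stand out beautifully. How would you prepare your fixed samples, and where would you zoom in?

Most of you would choose the gentlest detergent and aim at the cell edge. Yet that can leave you with no real signal, most likely because the antibody cannot reach its epitope. Resolution cannot rescue an unlabeled protein. And put the movie aside, because the bulky tag seems to dictate that pattern. The cell's own APT1 is found primarily at mitochondria.

To see it, you denature the sample instead of permeabilizing it. We call this antigen retrieval. Fix in 3% paraformaldehyde, quench and wash. Now leave the coverslips for thirty minutes in 5% SDS, 10 millimolar Tris base and 1 millimolar EDTA at pH 9.0. Next, heat them at 95°C for five minutes, still under liquid. Cool them, give three or more PBS washes, block overnight and label.

Not every laboratory gets the same outcome, so try this beside ordinary Triton, with knockout cells in each arm. Believe the staining that vanishes with the gene. And inspect mitochondrial shape with TOM20 before measuring clusters, because such harsh handling may disturb fine structure.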